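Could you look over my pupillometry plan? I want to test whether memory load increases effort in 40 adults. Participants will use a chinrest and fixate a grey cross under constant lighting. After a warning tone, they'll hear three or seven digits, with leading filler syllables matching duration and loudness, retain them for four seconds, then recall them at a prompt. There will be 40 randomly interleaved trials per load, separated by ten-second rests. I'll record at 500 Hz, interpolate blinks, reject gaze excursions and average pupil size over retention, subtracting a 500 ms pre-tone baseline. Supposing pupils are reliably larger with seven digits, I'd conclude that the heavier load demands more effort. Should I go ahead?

Between hearing the digits and producing an average pupil size, we have several places where something besides effort could enter. The first is the sound itself, since longer or louder sequences can dilate the pupil. The fillers match both properties, and putting them first means the digits end at the same point before retention. The warning tone is common to both conditions, while constant lighting and fixation leave little room for a visual difference.

Next comes timing. The pupil lags by roughly a second, so dilation from encoding will spill into retention, and preparation for recall may contribute towards the end. That would matter if we claimed to isolate storage, but both belong to the effort of handling a heavier load. Speaking comes after the prompt, outside our window. Some participants may give up on seven digits, though that would tend to shrink the predicted difference.

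Could we subtract part of the response away? A baseline just before retention would already contain dilation from the load, but ours precedes the tone. Ten seconds of rest should let most of the previous response fade, and random interleaving prevents any remainder from consistently favouring one condition.

Finally, we lose some data in cleaning. Blinks and eye movements may vary with load, but interpolating brief gaps should barely distort a slow response averaged over four seconds. The chinrest and gaze rejection limit apparent size changes caused by viewing angle. What remains reflects arousal as well as mental work, but with the sensory input matched and load deliberately manipulated, that task-driven arousal is what we ordinarily mean by a pupil measure of effort.

I would go ahead as planned. The risk of an artefact producing reliably larger pupils with seven digits looks low, and I would be fairly confident in reading that result as greater effort.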